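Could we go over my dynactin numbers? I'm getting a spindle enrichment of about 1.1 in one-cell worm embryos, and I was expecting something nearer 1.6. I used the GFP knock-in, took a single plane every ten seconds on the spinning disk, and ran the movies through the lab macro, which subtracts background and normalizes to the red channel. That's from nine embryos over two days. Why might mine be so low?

My first suspect is the normalization. What is in your red channel? The macro may assume a volume marker such as dextran, but in worm embryos dextran itself accumulates in the spindle region after nuclear envelope breakdown, so dividing by it cancels real enrichment. So does dividing by mCherry-tubulin or histone. Check how the expected 1.6 was normalized, too.

Measure three metaphase frames by hand, taking the background-subtracted spindle-to-cytoplasm ratio separately for each channel. If GFP gives about 1.6 and red about 1.45, that explains it. Reanalyze your nine movies against cytoplasmic GFP. If you need a passive reference in future, try fluorescent polyethylene glycol (PEG), first checking that its own ratio settles near 1. Changing dextran size is unlikely to help.

If GFP alone gives 1.1, check that background comes from outside the embryo and that you aren't averaging across stages. Then try five planes 1 µm apart, in case you're missing the spindle.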